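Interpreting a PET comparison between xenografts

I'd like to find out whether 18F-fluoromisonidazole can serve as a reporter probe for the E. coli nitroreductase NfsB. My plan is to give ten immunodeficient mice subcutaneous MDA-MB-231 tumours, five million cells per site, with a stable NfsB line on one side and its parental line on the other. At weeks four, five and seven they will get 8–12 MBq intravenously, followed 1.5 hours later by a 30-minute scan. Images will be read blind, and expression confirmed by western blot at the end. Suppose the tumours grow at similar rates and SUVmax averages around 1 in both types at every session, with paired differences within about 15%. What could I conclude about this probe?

The tracer is also reduced by the tumour's own enzymes, so background trapping could conceal an NfsB contribution. But that trapping depends largely on hypoxia, which should be similar in paired tumours of similar size, and it consumes too little tracer to starve NfsB of substrate. An SUVmax near 1 is a modest background against which a useful reporter should show. Hiding a large signal would require the parental tumour to be consistently more hypoxic by just the right amount across three sessions, which is unlikely.

Anaesthetic, cooling and the injection vehicle can alter perfusion or clearance, but both flanks share them, and they should not abolish an oxygen-insensitive enzyme's activity. Weeks without selection could allow expression to fade, which your terminal blot addresses. A band does not prove activity, though a quick CB1954 sensitivity test on the line would.

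With expression confirmed, you could conclude that fluoromisonidazole gives no useful NfsB-specific contrast in this model at 1.5 to 2 hours after injection. Any increment is small relative to your roughly 15% paired variation. That would not show that NfsB cannot reduce the compound, or exclude contrast with later imaging, higher expression or another nitroreductase.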